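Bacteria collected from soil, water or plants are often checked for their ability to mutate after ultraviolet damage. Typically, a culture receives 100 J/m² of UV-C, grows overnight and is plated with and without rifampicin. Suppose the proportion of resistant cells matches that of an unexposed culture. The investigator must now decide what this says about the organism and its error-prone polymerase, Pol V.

Such a result is inconclusive and is poor evidence that Pol V is absent. Induction invisible at a high dose can reach tens of fold at a low one, probably because more mutants survive. Even bacteria with several Pol V operons can be easily killed. Before interpreting a negative, test 0, 2, 5, 10, 20 and 100 J/m², measuring survival before regrowth. Calculate induction as median exposed mutant frequency over median unexposed frequency. Write "not detected" only if low doses with good survival are also negative. No best dose has been established, so compare across the series.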